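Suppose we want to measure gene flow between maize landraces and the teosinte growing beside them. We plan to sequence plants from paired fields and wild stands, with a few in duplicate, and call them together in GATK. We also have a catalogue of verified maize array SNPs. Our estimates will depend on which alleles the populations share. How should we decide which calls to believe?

Hard-filter the catalogue markers in your own calls, and then train variant recalibration on those that remain. A marker goes if it has QD < 2, FS > 60, MQ < 40 or SOR > 3. Declare the rest as training and truth with a 95% prior, about Phred 13, and apply the model to your raw SNPs at 99.9% sensitivity.

Why not trust the whole catalogue? Because array verification doesn't tell you how well your reads behave at a site. In a stretch of the wild and domesticated tomato genome, this recipe matches a deep, hard-filtered benchmark better than uncleaned training or simple hard filtering, among the SNPs they dispute.

For maize, that gives us a starting point to test, and real teosinte alleles matter to us. So run the whole catalogue too, changing nothing else. Ask whether its additional SNPs agree between duplicates as well as shared SNPs of similar frequency and missingness. If they do and there are many, validate some, especially in teosinte, and keep the additions if confirmed. If they are few or less reproducible, estimate gene flow from the cleaned run.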